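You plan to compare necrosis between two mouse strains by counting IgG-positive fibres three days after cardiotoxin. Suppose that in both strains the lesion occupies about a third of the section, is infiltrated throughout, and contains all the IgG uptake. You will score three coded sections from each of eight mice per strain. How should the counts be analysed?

Observer bias is an obvious concern, but the sections are coded. The analysis also depends on one marker meaning the same thing in two backgrounds, since any additional population carrying it would inflate a count. The neutrophil marker Ly6G, for example, also appears on eosinophils in allergically inflamed lungs.

The muscle equivalent occurs with reduced autophagy, where normal-looking fibres beyond the infiltrate can admit IgG yet apparently survive, and need separate scoring and a later check. Here, all uptake lies within the infiltrated lesion in both strains, so conventional counting is adequate.

For each mouse, pool the three sections and calculate 100 × IgG-positive fibres / all fibres. Compare strains using eight values per group, and report the difference with its confidence interval.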